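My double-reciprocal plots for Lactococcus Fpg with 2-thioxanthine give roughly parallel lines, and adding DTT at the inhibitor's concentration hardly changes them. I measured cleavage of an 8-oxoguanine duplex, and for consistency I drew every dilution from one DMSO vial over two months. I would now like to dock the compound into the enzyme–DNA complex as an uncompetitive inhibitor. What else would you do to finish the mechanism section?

Hold the docking until you know what is in the vial. Two months in DMSO may have produced the compound's disulfide, which inhibits at low micromolar levels, while the unoxidised thione does nothing at 400 µM. Irreversible oxidation of the zinc finger can mimic uncompetitive kinetics, and one equivalent of DTT slows it too little to be a useful test.

Submit the vial for LC-MS, and assay it against newly prepared reduced material that has never been stored in DMSO. Also try 0.2 mM inhibitor with 1 mM TCEP, which should preserve activity if the disulfide is responsible.

Next, watch the metal leave. Mix 5 µM Fpg with 100 µM of the zinc indicator PAR in EDTA-free buffer, add inhibitor and read 500 nm for an hour against zinc standards and blanks. Fit release per enzyme to A(1 − exp(−kt)), comparing k for inhibitor alone, with equimolar DTT and with fivefold TCEP.

Release approaching one zinc per enzyme, in step with inactivation, favours oxidation. Confirm protein disulfides by non-reducing mass spectrometry before rewriting the section, since TCEP rescue alone is not proof.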